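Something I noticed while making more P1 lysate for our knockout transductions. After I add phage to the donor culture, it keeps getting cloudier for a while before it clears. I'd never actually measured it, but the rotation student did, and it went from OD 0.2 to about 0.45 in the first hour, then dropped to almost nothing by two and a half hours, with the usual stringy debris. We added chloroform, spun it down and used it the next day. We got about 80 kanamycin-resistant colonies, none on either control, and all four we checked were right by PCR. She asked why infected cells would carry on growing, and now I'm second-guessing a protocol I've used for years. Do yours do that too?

That's normal for P1, and your protocol is working. Eighty colonies, clean controls and four correct PCRs give you no reason to change it. For your student:

- Only a small fraction of the cells are infected at first with the usual phage input. The rest keep dividing, so roughly doubling in an hour is expected.
- Infected cells still scatter light until they burst, which takes about 45 to 60 minutes for P1.
- Each burst releases around a hundred phage, so after two or three rounds they overtake the bacteria and the culture crashes. The strings are released DNA and cell debris.

If she'd like to see it, have her follow an uninfected culture alongside the next prep and watch the curves separate. Keep her readings as a reference for future batches.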